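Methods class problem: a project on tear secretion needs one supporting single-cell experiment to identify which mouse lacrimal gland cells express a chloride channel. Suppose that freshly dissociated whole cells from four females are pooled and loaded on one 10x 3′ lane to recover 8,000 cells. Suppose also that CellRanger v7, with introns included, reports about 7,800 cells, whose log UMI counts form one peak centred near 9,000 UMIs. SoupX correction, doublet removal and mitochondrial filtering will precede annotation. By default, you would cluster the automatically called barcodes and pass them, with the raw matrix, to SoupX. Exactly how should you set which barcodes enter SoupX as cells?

SoupX estimates the ambient profile from nearly empty droplets in the raw matrix, then uses clusters of called cells to estimate and remove contamination. It therefore needs the cell calls to separate cells from empty droplets reasonably well. CellRanger does this best when intact cells carry much more RNA than the background.

The lacrimal gland could violate that condition, because broken acinar cells release abundant secretory transcripts, and RNA-rich empty droplets can be called as cells. Counting introns can also bring debris and bare nuclei into the called set. Substantial overcalling, however, should produce an excess of barcodes and usually a second peak or shoulder at low counts. Here there are 7,800 calls against a target of 8,000, with one peak near 9,000 UMIs. Neither sign is present.

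The opposite risk is losing small, RNA-poor cells beside large acinar cells, which could hide a channel-expressing population. CellRanger already tests lower-count barcodes against the ambient profile to rescue such cells, and recovery close to target argues against a large loss. A manual UMI cutoff would have no valley to follow and would mainly remove real cells from the lower tail. Doublets and damaged cells will be handled by the planned filters, while ambient channel transcripts within real cells are what SoupX is there to correct.

The risk of materially wrong cell calls is low, so the default stands. Use all of the roughly 7,800 barcodes in CellRanger's filtered matrix, cluster them, and pass them with their cluster labels and the full raw matrix to SoupX.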